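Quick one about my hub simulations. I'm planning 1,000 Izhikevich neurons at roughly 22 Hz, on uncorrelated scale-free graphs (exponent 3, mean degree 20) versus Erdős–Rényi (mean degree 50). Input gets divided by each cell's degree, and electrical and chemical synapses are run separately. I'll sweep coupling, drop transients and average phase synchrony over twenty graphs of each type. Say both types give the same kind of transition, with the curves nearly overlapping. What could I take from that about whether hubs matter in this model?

Let's list what changes besides hubs. Mean degree falls from 50 to 20, which could alter path length and clustering. Roughly, paths lengthen from two steps to two and a half, while clustering stays at a few percent in both. Both graphs remain well mixed, far from the lattice-like structure that supports local waves. To mislead us, this modest difference would have to cancel a substantial hub effect along the whole curve, for both synapse types, which is unlikely.

Next, does dividing by degree really cancel the connectivity difference? It equalises mean input, but fluctuations from independent inputs remain about √(50/20), or 1.6 times, larger at degree 20. That could nudge the threshold, but is unlikely to change the kind of transition. The division also defines what we are testing. A hub receives no more total drive than any other cell, although it still influences more targets. Every cell therefore sees approximately the same population average, making overlap quite natural.

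We could reasonably conclude that hubs have little effect on the type or position of the global synchrony transition in this degree-normalised model, at this size and firing rate, for either synapse type. We couldn't extend that to unnormalised coupling, or to networks where firing rate correlates with degree, where hubs can matter greatly. Reporting the largest realised degrees would show how strong our hubs were, and an Erdős–Rényi run at degree 20 would tighten the comparison, though I'd expect the same conclusion.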